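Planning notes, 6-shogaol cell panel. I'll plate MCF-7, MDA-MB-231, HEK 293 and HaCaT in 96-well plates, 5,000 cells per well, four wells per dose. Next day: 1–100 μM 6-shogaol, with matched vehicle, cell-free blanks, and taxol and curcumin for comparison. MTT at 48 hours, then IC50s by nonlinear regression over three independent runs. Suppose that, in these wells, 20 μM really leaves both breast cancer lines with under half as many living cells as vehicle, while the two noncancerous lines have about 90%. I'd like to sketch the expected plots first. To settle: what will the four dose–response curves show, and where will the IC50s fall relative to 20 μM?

The MCF-7 and MDA-MB-231 curves will cross 50% below 20 μM, while the HEK 293 and HaCaT curves will lie to their right, with IC50s above 20 μM.

On a log dose axis, I'll start all four near 100%. The cancer lines fall to under half by 20 μM, although I can't yet say which falls first. The other two are still near 90% there and may decline at higher doses. If either stays above half throughout, I'll report its IC50 as greater than 100 μM.

MTT measures reducing activity, so could it misrepresent the living cell counts? To move a noncancerous IC50 below 20 μM, signal per surviving cell would have to nearly halve, and nothing here suggests that. Any metabolic slowing in the damaged cancer cells would only push their readings further below 50%. The blanks account for background and the matched vehicle for solvent effects, so absorbance should follow cell number well enough.

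The sketch is two pairs of curves, with their midpoints on opposite sides of 20 μM.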